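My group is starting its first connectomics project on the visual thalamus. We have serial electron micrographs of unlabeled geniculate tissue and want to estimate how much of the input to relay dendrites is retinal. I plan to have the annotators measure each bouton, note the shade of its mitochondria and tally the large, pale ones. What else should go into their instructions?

Add a search for synapses onto each candidate. Interneurons make dendritic terminals (F2 boutons) of retinal size whose mitochondria are not reliably dark, so your tally would be only putatively retinal and could run high. Give the annotators these rules.

1. Note pale, dark, ambiguous or absent mitochondria across neighboring sections, for boutons of every size. Count them all in N, and check the axons of those without mitochondria.
2. Look all around each pale or ambiguous bouton. One with both incoming and outgoing synapses is F2. Take special care where two candidates contact each other and the same dendrite.
3. Track the others to their origin. Exclude those arising from dendrites with presynaptic sites, count those on axons with consistently pale mitochondria as R, and count undecidable ones as U.
4. Present R/N to (R+U)/N as a classification range for each branch order and dendrite type, with the number of pale F2 boutons.

Not every lab finds the same overlap. Gauge yours early by having annotators score verified interneuron terminals without knowing what they are.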